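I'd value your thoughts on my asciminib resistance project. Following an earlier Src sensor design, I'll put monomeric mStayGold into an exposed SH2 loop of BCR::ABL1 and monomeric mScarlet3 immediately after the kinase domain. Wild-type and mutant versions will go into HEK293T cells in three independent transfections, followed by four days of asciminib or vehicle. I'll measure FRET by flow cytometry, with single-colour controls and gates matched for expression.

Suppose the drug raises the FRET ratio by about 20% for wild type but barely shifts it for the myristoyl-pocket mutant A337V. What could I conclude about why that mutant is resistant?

Asciminib binds the myristoyl pocket and encourages SH2 to dock against the kinase domain, so a FRET rise in wild type is what your label positions should give. The single-colour controls and matched gates take care of spectral spillover and expression differences.

I do wonder whether two bulky fluorescent proteins could distort the kinase's regulation. But if they prevented drug binding or closure, wild type wouldn't respond, and it does. Both constructs carry identical tags, so to mislead you, those tags would have to abolish the response specifically in A337V while the untagged mutant remained responsive. That is a stretch when the mutant is already resistant without tags and the substitution puts a larger side chain in the drug's own pocket. The tags might alter the size of the response, but they are unlikely to create this contrast.

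So, with the difference holding across your three transfections, you can conclude that A337V largely prevents asciminib from shifting BCR::ABL1 into its closed, autoinhibited conformation at the dose tested. Weaker binding is the most likely cause given the mutation's position, although FRET reports the shape change and doesn't separate poor binding from binding that fails to trigger closure. Either way, your result supports a clear explanation for resistance: the drug no longer efficiently produces the conformational change through which it inhibits the kinase.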